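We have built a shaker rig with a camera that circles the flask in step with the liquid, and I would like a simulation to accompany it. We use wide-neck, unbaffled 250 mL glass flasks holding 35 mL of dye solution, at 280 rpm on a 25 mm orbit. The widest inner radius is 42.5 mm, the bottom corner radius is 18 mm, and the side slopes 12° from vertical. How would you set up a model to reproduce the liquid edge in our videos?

Most people would revolve a quarter circle with a sloping line on top, but that puts a crease in a wall that is really smooth. The displacement looks negligible, yet liquid flowing over the crease can end up a centimetre or more too low at the crest and tail. A wider neck does not remove that junction.

First, sweep the arc through 90° + α, which is 102° for you. Attach the cone at height r(1 + sin α), or 21.7 mm, and radius R − r(1 − cos α), or 42.1 mm. Confirm that meshing preserves the smooth transition.

Next, run volume of fluid with k-ω SST, roughly 140 µm wall cells and a horizontal acceleration of 10.7 m/s² rotating at shaker speed. Read the 0.5 liquid-fraction outline just inside any wall film, and align it with your videos using the centrifugal direction.

If the tail sags and shows a ledge at junction height, revisit the wall. Changing wetting or surface tension is unlikely to help.

I would hope for crests within about 3 mm, but that is unconfirmed for your flask shape, so check a second speed too.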